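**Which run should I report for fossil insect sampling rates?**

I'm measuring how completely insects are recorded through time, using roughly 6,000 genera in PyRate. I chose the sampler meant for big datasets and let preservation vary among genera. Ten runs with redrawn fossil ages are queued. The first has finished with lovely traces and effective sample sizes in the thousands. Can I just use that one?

No. You are describing Gibbs sampling plus Gamma heterogeneity (-mG), which can falsely converge on large datasets. Your other nine might look just as lovely and give very different preservation rates, because those diagnostics say nothing about regions a chain never reached. Reports concern marine genera, so the risk for insects is uncertain.

Resubmit all ten without -mG, and compare their rates in every time bin before pooling. Gibbs should then track Metropolis-Hastings almost perfectly, which you can test on a subset. Mention that your estimates now disregard preservation differences among genera.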